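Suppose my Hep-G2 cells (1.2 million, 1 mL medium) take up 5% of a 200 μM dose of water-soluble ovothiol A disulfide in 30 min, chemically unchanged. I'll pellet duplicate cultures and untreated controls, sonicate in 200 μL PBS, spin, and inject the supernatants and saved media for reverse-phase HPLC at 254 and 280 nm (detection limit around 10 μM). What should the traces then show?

Both treated lysates should show an ovothiol A disulfide peak corresponding to roughly 50 μM, with the same retention time and 254/280 nm ratio as the compound in the medium. The treated media should show a larger peak, at about 190 μM. Untreated lysates and media should show only their usual background peaks.

The dose is 200 nmol, so 5% uptake puts 10 nmol in the cells. Releasing that into 200 μL gives 50 μM, about five times the detection limit. The accompanying fall from 200 to 190 μM in the medium may be hard to distinguish from pipetting and injection variation, so the lysate is the more informative sample.

Could the compound be lost with the membranes when I spin out the debris? About 80% would have to pellet to bring the peak down to the detection limit. This is a small, charged, water-soluble molecule with little tendency to enter lipid, and since it is chemically unchanged, it is not tethered to proteins through mixed disulfides. Sonication should release it into the PBS. A few microlitres of liquid retained in the debris would cost only a few percent.

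The soluble fraction is therefore the right one to inject. For equal injection volumes, its peak should have about a quarter of the area of the treated medium's peak.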